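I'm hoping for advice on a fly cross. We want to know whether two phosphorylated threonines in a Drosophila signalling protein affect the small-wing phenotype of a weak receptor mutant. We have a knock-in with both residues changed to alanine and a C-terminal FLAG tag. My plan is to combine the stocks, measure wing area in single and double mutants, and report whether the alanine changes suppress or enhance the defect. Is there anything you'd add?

Add a knock-in with the two alanines and nothing else, and make it your main test. Your present stock can't separate their effect from that of FLAG or its genetic background.

The precedent is in budding yeast. In W303, an untagged phosphosite allele, net1-6cdk, suppresses several mitotic exit mutants, and a C-terminally tagged version reportedly makes some worse. The tag may be responsible, or the strains may differ elsewhere. Whether such reversals occur in flies isn't established, which is why you should compare your own alleles.

Make the scarless edit in the receptor mutant's background, sequence it, and confirm any phenotype it should have. Bring the FLAG allele into that background too. Raise both double mutants alongside the singles, under conditions where wings could become either larger or smaller, and measure them together.

Agreement tells you that FLAG isn't deciding the interaction. If the versions diverge, add a FLAG-tagged wild type and independent lines to sort out why. Report suppression or enhancement from the wings of the untagged double mutant.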